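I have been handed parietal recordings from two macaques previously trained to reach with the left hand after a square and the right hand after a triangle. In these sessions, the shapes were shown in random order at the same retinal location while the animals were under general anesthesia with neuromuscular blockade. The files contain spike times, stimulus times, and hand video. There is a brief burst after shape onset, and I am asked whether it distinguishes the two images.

My first thought is about when such a burst can mislead. An awake monkey waiting to reach may make tiny movements of the cued hand that pass a stillness threshold, and the commands or feedback can look like cue selectivity. With those data, I would try to decode the instruction from each animal's residual motion before interpreting anything.

These animals, however, were anesthetized and paralyzed. They were performing no task and could neither twitch nor tense a hand in response to a shape. Decoding the hand video would answer no open question, so I will do the ordinary analysis.

I will fix a response window before comparing conditions, count spikes in it, and subtract each trial's prestimulus rate from its response rate. For each neuron, I will compare squares with triangles by permuting the shape labels, correcting for the number of neurons tested. I will summarize effect sizes for each monkey. Any reliable difference can be reported as a visual response that distinguishes these images under anesthesia.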